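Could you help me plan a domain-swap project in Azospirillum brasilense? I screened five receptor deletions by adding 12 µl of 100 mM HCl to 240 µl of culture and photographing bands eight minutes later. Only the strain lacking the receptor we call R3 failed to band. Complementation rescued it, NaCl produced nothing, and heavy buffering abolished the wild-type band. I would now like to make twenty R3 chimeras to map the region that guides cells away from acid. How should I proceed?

A band photographed minutes after an acid addition reflects both navigation and behavior in acidified medium. Your mutant could flee acid perfectly well, and none of your controls separates gradient from background pH. Establish the receptor before building chimeras.

1. Calculate the mixed dose as stock concentration × added volume / total volume, here 4.8 mM. Titrate fresh and spent medium to find the resulting pH. Broth can drop about two units.
2. Most importantly, switch to a sustained source that leaves bulk pH unchanged. Start a microinjection needle with 25–100 mM HCl near 0.4 picoliters per minute into 270 µl. Adjust pressure so flow does not push cells.
3. Film at 30 frames per second, from five seconds before insertion until 10–30 seconds afterward. Expect wild type to clear in roughly ten seconds and a motile, nonchemotactic control to stay evenly spread.
4. Subtract background, project 0.2-second blocks and count elongated tracks. Plot 100 × count / mean preinsertion count. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
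5. Include single and combined deletions. Normal escape may conceal redundancy, and faster escape suggests modulation.
6. Mix the acid with an attractant absent from your medium. Sensing cells should gather outside a clear zone, while specifically acid-blind cells should reach the tip.
7. Dilute the acid to compare thresholds at a fixed clearance radius, such as 60 µm, remembering that cells encounter less than the needle holds. Confirm with other acids and concentrated buffers above and below the medium's pH, since attraction to base may need different receptors.

Make chimeras of whichever receptor these tests implicate, and film them in a background that cannot otherwise escape. Even lost escape does not prove direct proton detection. Evidence that bands mislead comes from one species, with acidification the unproven explanation, so R3 may hold up. For now, report it as required for banding after bulk acid addition, with gradient sensing unresolved.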